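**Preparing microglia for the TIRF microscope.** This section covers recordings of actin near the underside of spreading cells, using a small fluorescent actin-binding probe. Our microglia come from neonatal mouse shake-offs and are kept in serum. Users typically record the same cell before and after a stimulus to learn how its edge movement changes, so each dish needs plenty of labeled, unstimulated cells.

1. **Deliver the probe in single-stranded AAV-DJ with a CBh promoter, two days before recording.** These cultures accept this routine capsid quickly, despite microglia's reputation. Self-complementary packaging, evolved capsids and mRNA are normally unnecessary.
2. **Use 5 × 10^4 genomes per cell.** Multiply by cell number and divide by titer to get the volume. Thus 120,000 cells take 2 µL at 3 × 10^12 genomes/mL.
3. **Finish within four days of plating.** Keep cells on collagen IV-coated glass in DMEM, 10% FBS and 10 ng/mL CSF-1. A week's incubation is roughly three times longer than needed.
4. **Accept a faint, even signal.** Excess probe can disturb actin.
5. **Qualify each lot.** The evidence is from one laboratory, and others report mixed success. Bracket the dose threefold, count positive cells, and choose the lowest usable dose.
6. **Check activation.** Virus alone should not measurably induce Nos2, Ptgs2 or Il1b. Include untreated and LPS controls, because preactivated cells would distort the before-and-after comparison.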